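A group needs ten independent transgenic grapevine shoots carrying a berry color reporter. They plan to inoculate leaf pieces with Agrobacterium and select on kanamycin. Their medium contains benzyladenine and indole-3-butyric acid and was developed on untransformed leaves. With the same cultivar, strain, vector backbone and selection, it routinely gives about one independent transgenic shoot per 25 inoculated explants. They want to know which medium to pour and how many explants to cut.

Each transgenic shoot arises when a cell takes up DNA, survives selection and regenerates. Yield per explant, p, therefore depends on regeneration after infection, which untransformed leaves cannot measure. When transformed tissue persists but never forms shoots, auxin identity and dose need screening again under selection.

Here the medium already yields transgenic shoots under the intended conditions, so keep it. With p = 1/25, N explants give Np shoots on average, and ten shoots require N = 10/0.04 = 250. Cut extra to cover chance and rooting losses.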